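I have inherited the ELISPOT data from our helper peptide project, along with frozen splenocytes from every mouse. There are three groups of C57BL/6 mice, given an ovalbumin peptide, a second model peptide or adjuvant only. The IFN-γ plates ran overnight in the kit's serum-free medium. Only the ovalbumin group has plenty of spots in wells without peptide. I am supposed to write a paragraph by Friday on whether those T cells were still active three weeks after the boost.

What did those cells actually encounter overnight? They sat in a proprietary mixture that may contain protein. If only the ovalbumin peptide primed cells that recognize an ingredient, I would get this very pattern, clean neighbors included. Evidence for such reactions is sparse, but I can check.

I will thaw cells from all three groups and divide each sample between kit medium and plain RPMI. Repeating the kit condition matters, because otherwise freezing could explain any drop. The RPMI gets 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual pyruvate and penicillin-streptomycin, with no serum or other protein, even in peptide dilutions. That should suffice for 24 hours.

Each medium needs no-peptide, irrelevant-peptide and matching-peptide wells, at 400,000 cells and 20 µg/mL peptide.

If background disappears only in RPMI and matching-minus-no-peptide counts hold up, I will report medium-dependent background and move every group to RPMI. If everything disappears, I will check viability and a positive control. Persistence in both would leave ongoing activation plausible but unproven. For now, my paragraph gives only the counts.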